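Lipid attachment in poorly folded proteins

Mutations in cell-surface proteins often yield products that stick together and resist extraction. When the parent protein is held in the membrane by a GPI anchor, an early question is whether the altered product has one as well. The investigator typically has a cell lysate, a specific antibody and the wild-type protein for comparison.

Most investigators first try native Triton X-114 partitioning. However, a substantial minority of an aggregated protein can remain aqueous even when anchored. The remedy is to denature, separate and digest, in that order.

Lysate is held in 3 M guanidine hydrochloride for 45 minutes, diluted with detergent buffer to 0.5 M, and separated warm. Because this dilution alone can leave phospholipase C (PIPLC) ineffective, the detergent phase is isolated and diluted another twelvefold before digestion. PIPLC-dependent loss from detergent at a second separation indicates anchoring. The enzyme's exact tolerance is uncertain, so an endogenous anchored protein should confirm cleavage.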